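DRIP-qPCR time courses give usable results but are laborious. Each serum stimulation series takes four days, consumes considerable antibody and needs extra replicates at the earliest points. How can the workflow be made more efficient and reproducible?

The biggest gain will come from separating harvesting from processing: bank several stimulation series, then run smaller IPs in parallel on magnetic beads. I would make the changes in this order.

1. Tighten the early harvests. Immediate early transcription changes within minutes, so timing is the likeliest source of that scatter. Standardise confluence and starvation, use one prewarmed serum lot, stagger the additions, and stop each dish by adding SDS lysis buffer directly. Give the zero point a mock addition.
2. Bank the material. Freeze purified nucleic acid in single-use aliquots at minus 80°C, checking once that recovery matches fresh material. Keep each complete series in one IP batch, so batch effects cannot masquerade as kinetics.
3. Scale down the IP. A conventional reaction uses roughly 4 to 8 µg of DNA and 10 to 20 µg of S9.6. Try 2 µg of DNA with 1, 2.5 and 5 µg of antibody, and take the lowest amount that preserves recovery and induction at your weakest target. Reserve one antibody lot.
4. Simplify handling. Use protein G magnetic beads, strip tubes and a multichannel pipette, and replace the final phenol extraction with bead or column cleanup. From banked digests, an overnight IP gives you data the next day.
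5. Control for recovery. Add a fixed amount of synthetic RNA:DNA hybrid before taking inputs, and include an aliquot of one reference preparation in every batch.
6. Drop uninformative reactions. Use your existing curves to choose baseline, rise, peak and recovery points, and favour three independent series over duplicate IPs. Once specificity is established, limit routine RNase H controls to baseline and peak.

Run one series with both workflows before switching. If smaller IPs push Cts beyond about 32, restore the DNA input, since sampling noise will cancel the savings.

It also pays to collect a parallel well for FOS or EGR1 pre-mRNA RT-qPCR, which lets you reject a poor stimulation before using any antibody.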